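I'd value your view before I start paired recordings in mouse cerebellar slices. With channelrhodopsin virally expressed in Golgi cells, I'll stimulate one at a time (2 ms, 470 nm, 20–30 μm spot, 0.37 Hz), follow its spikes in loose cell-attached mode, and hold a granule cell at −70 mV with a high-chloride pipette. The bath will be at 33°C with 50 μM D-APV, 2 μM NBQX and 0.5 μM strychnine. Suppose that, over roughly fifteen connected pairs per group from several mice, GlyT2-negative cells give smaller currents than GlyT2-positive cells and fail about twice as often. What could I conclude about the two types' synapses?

I'll follow the signal from the light to the granule cell. The spot could excite another expressing cell's axon as well as the target. To create the group difference, though, stray recruitment would have to be frequent and favour one cell type. A small spot limits it, and the cell-attached recording lets me check that currents are locked to the target's spike and exclude trials with no spike or a doublet. Failed excitation therefore needn't be counted as failed transmission.

Next, the spike could spread through gap junctions, with an occasionally recruited neighbour posing as an unreliable connection. That would require neighbours to fire on a substantial fraction of trials, preferentially in the GlyT2-negative group. But the junctions filter fast spikes into spikelets of roughly a millivolt or less, while passing the slow afterhyperpolarization well. A neighbour already near threshold might fire, but its contribution should be occasional, late and jittery. I doubt this could produce a twofold difference across fifteen pairs per group, and short, consistent latencies would confirm that.

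At the terminal, 0.37 Hz leaves about 2.7 seconds for recovery, so little depression should accumulate. Any released glycine goes unmeasured, but granule cell inhibition is carried by GABA-A receptors, which this bath largely spares. High chloride and the compact granule cell make the currents easy to resolve, although the smallest may be scored as failures. The final amplitude sums all contacts from that axon, plus any spillover, and averaging in failures will itself lower it.

I would conclude that GlyT2-negative Golgi cells make weaker, less reliable GABAergic connections onto granule cells per spike under these conditions. I couldn't yet attribute that to fewer release sites, lower release probability or smaller quantal responses. Amplitudes of successes alone, rise times and paired-pulse ratios would help separate those explanations.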